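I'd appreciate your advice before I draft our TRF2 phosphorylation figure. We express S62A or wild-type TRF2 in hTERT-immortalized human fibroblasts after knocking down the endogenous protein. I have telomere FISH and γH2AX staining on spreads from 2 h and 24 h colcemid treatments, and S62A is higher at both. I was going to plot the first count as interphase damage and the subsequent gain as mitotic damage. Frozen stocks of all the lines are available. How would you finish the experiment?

That plot could give S62A an interphase defect it doesn't have, while shrinking its mitotic defect by as much as the whole 2 h excess. It relies on telomeres staying protected for the first four hours or so of arrest, and substitutions at Ser62 can apparently shorten that period. Leave the early foci unassigned until you have looked at interphase itself.

1. Thaw control, knockdown plus vector, wild-type rescue and S62A lines, and add S62D. Opposite effects of alanine and aspartate would support regulation by phosphorylation. Similar defects might just mean that neither replacement is tolerated.
2. Fix untreated interphase cells from every line. This is the decisive addition. In parallel, make spreads after 2 h and 24 h in 100 ng/mL colcemid.
3. Count γH2AX-positive telomeres in 45 nuclei, 15 early metaphases and 30 late metaphases per line, in each of three biological replicates.
4. Make sure that knockdown elevates nuclear foci and that wild type suppresses them. Without both results, clean mutant nuclei tell you little.
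5. Calculate mean mutant foci minus mean wild-type rescue foci for each assay and replicate. Don't subtract nuclear counts from spread counts, since sensitivity and separation of sister telomeres differ.
6. Read the three differences together. If nuclei are normal but 2 h spreads are elevated, conclude that mitotic deprotection is accelerated, and label the subsequent gain as later accumulation. If nuclei are elevated, early foci may be at least partly inherited. Your original plot suits an allele elevated only at 24 h.
7. Use the control line to define the normal response to arrest. Overexpressed wild-type TRF2 dampens foci even at 24 h, so a mutant above the rescue may simply be allowing that response.

Word the timing cautiously, because it is inferred from fixed cells expressing ectopic protein. If your claim requires excluding a short-lived defect just before mitosis, score G2 cells specifically and add arrests shorter than 2 h.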